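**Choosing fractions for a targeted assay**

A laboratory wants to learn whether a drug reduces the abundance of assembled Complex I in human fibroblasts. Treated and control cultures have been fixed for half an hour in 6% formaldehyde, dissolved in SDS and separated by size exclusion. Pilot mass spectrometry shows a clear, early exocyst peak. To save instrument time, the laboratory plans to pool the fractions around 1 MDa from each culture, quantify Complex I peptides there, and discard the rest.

The proposed pool may contain little Complex I in either group. Only covalently connected subunits stay together in SDS, and fixation that secures the exocyst can leave complexes exposed to the mitochondrial matrix largely monomeric. Most Complex I signal should therefore be expected in the fractions marked for disposal. A difference in the remainder could reflect crosslinking efficiency as easily as assembly.

Validate the assay on control cells before pooling anything.

1. Measure Complex I subunits across the whole separation, using size standards run in SDS.
2. Calculate apparent mass divided by monomer mass for each peak. Values close to one for most subunits indicate free proteins.
3. Separate an unfixed, mildly solubilized sample under native conditions. An intact complex here points to inadequate crosslinking in the fixed sample.
4. If this happens, compare drug and control by native separation, quantifying the assembled peaks, including supercomplexes.

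Few matrix complexes have been characterized in this way, so the control separation should decide the matter for these fibroblasts. Other crosslinkers can be tried, but they are not established remedies.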